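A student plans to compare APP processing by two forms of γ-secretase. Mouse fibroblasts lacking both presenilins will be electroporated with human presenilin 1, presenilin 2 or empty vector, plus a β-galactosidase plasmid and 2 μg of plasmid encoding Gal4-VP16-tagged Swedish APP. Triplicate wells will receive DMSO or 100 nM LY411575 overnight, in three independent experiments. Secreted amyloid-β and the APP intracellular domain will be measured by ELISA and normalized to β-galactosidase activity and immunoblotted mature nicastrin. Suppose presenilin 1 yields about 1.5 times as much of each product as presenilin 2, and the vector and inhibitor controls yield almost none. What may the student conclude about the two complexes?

Let's follow a fibroblast from the pulse onwards. It reseals, attaches and, over several hours, starts making presenilin and APP. Presenilin joins its waiting partners, and nicastrin matures as assembled complexes pass through the Golgi. Meanwhile, Swedish APP is being cut by β-secretase, supplying the C-terminal fragment that γ-secretase actually uses.

Could our enzyme run out of that fragment overnight? If both complexes cleaved everything offered, we would be measuring supply, and dividing equal outputs by unequal nicastrin could even create a difference. But that requires cleavage to keep pace with strong, continuous expression of a particularly good β-secretase substrate, while the number of complexes is capped by the cell's own nicastrin, APH-1 and PEN-2. We would expect fragment to remain available at harvest. Mild depletion would tend to restrain the faster enzyme and narrow the gap. We can look for remaining fragment in the lysates already being blotted, but shortage is an unlikely explanation.

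Now let's follow the fragment itself. It meets presenilin 2 mainly in late endosomes and lysosomes, whereas presenilin 1 is more widely distributed, including at the surface. Amyloid-β made by presenilin 2 could therefore stay inside and escape our assay of the medium. If retention explained the whole gap, though, the intracellular domain, which is released into the cytosol, should come out about equal. It shows the same 1.5-fold difference, so retention is not the main cause, although location may still affect access to substrate.

Provided the difference holds across the three experiments, we can conclude that both presenilins restore inhibitor-sensitive APP cleavage, and that presenilin 1 yields about 1.5 times as much product per mature complex, as estimated by nicastrin. That describes how the complexes process this substrate in these cells, including where they reside, and is not a measurement of their intrinsic catalytic constants.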